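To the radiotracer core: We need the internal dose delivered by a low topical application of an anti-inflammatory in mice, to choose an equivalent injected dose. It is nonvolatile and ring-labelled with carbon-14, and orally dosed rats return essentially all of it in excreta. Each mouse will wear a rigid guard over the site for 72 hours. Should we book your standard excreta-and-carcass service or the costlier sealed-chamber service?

Licking is the usual worry with topical dosing, but your guards deal with that. Our concern is that your only evidence about where the label goes comes from another species and route. A forecast inherits the quirks of the cases behind it. In monkey gene therapy, for example, experience with HIV antibodies can exaggerate the risk that other antibodies will be rejected, possibly because the HIV ones are unusually mutated.

Here the inherited assumption is that breath carries nothing. If that fails, the standard service will understate internal dose, and your supposedly equivalent injection will be too small.

Please book the sealed chambers. Mice can exhale a ring label from a nonvolatile compound when rats scarcely do. After a low dermal dose, CO₂ may hold about a quarter of what was absorbed, more than oral mouse data would suggest. That unexplained figure rests on one compound, so we must measure yours. We will fit paired isopropanol traps followed by paired 1 N sodium hydroxide traps on ice, change them at 4, 8, 12, 24 and 48 hours, and include everything exhaled through 72 hours in your internal dose.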